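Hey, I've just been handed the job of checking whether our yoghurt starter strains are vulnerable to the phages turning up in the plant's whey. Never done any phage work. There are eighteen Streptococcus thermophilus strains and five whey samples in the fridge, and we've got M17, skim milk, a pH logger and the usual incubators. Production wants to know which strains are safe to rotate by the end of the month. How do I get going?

Start with an acidification test in milk, which uses what you have and measures what production cares about. Spin the wheys at about 5,000 g for ten minutes, pass them through 0.45 µm filters and refrigerate. Grow each strain overnight at 42 °C in M17 with 0.5% lactose.

Inoculate 10 ml tubes of heat-treated skim milk at 1%. Give each strain one tube with 1 to 2% pooled whey filtrate and one without, in duplicate. Incubate at 42 °C and read pH hourly for six hours. Flag anything lagging its control by about 0.3 units, then retest against individual wheys. Include filtrate boiled for fifteen minutes, since inhibition that survives suggests sanitiser or antibiotics.

Confirm by spotting 10 µl of tenfold filtrate dilutions onto lawns in 0.5% M17 lactose agar with 10 mM calcium chloride. Separate plaques the next day prove phage, though some phages plaque poorly, so trust a repeatable milk failure.

Take apparent survivors through three milk passages, adding filtrate from the previous round, to reveal scarce phage. Rotate strains that pass, and if few do, alternate those hit by different phages, asking your supplier about phage groups.

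Freeze clean stocks first and handle whey well away from production starters. Safe only means safe against these samples, so retest fresh whey every week or two.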